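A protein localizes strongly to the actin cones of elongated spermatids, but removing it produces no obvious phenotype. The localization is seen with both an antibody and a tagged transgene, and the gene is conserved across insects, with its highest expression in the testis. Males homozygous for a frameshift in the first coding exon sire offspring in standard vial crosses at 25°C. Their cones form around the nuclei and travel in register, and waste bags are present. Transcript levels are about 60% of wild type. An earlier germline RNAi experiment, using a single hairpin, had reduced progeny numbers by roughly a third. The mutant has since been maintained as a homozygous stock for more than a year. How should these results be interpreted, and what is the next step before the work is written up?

The protein is probably a real cone component that is dispensable for fertility under easy conditions, but the frameshift has not been shown to be a null. The next step is to stain mutant testes with the antibody and run a western beside wild type. An early frameshift can be bypassed by a downstream start codon, an alternative first exon or exon skipping, and 60% transcript fits either a null or a functional shortened product. Check that the epitope lies downstream of the lesion, and resequence the stock.

If cone staining persists, either protein remains or the antibody cross-reacts. Deleting the whole coding region with two guides settles that. It is also the best fallback if the epitope is uninformative, and it removes the less likely possibility that mutant transcript decay is upregulating a related gene.

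If the protein is gone, the likeliest explanation is a defect too subtle for vial crosses, which can miss a large fall in sperm numbers. A year of homozygosity may also have selected modifiers. Put the allele over a deficiency for a quick test, and backcross for five or six generations for the definitive comparison, keeping it balanced afterwards. Test about 20 single males per genotype with three to five fresh virgins every day or two for a week, at 25°C and after rearing at about 28°C, with matched controls. Count progeny and compare seminal vesicle contents. Sperm competition is the more sensitive follow-up, and a double mutant is worthwhile if there is a testis-expressed paralog.

Calling individualization normal also takes TEM, because cones can travel in register without separating the spermatids, while successful cysts keep the male fertile. Compare mature cysts from several mutant and control males. Score membrane enclosure and cytoplasm removal separately, since enclosed spermatids can retain excess cytoplasm.

The RNAi result carries little weight alone, since one hairpin could have off-target or background effects. Drive it in the confirmed null, alongside driver-only controls. If fertility still drops with no functional target, the effect is nonspecific.

Any defect that emerges needs rescue with a genomic transgene. If a verified, outcrossed null remains normal, including both TEM scores, write it up as a conserved cone protein that is not required for individualization or fertility under the conditions tested. Without TEM, report that males are fertile and cone movement appears normal, and leave its role in individualization open.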